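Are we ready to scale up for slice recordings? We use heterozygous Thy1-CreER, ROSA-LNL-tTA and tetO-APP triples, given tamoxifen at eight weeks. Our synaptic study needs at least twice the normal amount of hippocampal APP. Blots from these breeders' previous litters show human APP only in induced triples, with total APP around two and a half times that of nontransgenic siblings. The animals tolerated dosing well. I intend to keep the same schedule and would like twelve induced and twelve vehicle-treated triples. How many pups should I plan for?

You can go ahead with ordinary Mendelian planning. The time to hold back is when a converter's output has been inferred from promoter strength or from a different responder. An untested combination can be silent, as ztTA can be with neuronal CreER and tetO-APP. Your blots, however, come from the complete cross, in the tissue you will record, under the regimen you will use. They already show that you have enough protein, so another pilot or a change of converter is unnecessary.

Divide the number of triples you need by their expected frequency. If the three loci are unlinked and each allele comes from one heterozygous parent, that frequency is 1/2 × 1/2 × 1/2, or 1/8. Twenty-four triples then require about 192 pups on average. If one parent is homozygous for the converter, the frequency becomes 1/4 and you need about 96.

Add a margin for chance and routine losses, and balance treatments across litters and sexes. Keep some tamoxifen-treated siblings lacking the responder to control for the drug itself.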